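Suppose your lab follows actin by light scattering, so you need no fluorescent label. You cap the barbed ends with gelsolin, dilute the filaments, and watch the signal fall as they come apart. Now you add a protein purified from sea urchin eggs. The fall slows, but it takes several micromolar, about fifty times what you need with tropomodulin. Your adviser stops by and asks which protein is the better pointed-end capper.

Your answer should be, "Better at which job?" Think of a door that stops people entering but lets them leave. You have only watched the exit. A capper can shut out arriving subunits at something like a hundredth of the concentration it needs to hold on to the last ones. Perhaps it obstructs without gripping, or perhaps it prefers the nucleotide state of a growing end. We don't know, and the evidence covers only one family in vitro. But a fiftyfold deficit could disappear, whichever instrument you use.

So run the reaction the other way. Mix capped seeds with your protein, supply 2 µM monomer, and measure the initial rise in scattering. Begin at a few nanomolar and work upward, or you may miss the whole transition. Do the same with tropomodulin.

Divide each slope by the slope without the test protein, and fit one minus A times c over the sum of K and c. Here c is concentration, A is maximal inhibition, and K is your apparent dissociation constant. Then give your adviser both comparisons. If only the growth midpoint is low, you have a potent growth blocker that protects weakly against loss.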